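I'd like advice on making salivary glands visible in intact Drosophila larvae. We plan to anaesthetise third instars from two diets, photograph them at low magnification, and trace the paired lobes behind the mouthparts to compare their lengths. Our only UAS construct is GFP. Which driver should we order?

Most people would worry about wriggling, but anaesthesia takes care of that. A subtler question is whether a driver reaches cells beyond its advertised target, which misleads whenever their behaviour enters the result. In fly sleep work, a "brain" driver can produce an apparent rebound that probably comes from nerve cord neurons. Likewise, the gland drivers AB1, C147, T155 and 34B leave no surviving larvae with the death gene hid, probably by killing something vital, so ablation calls for GawB-derived hsp70-Gal4 without heat shock.

Your transgene, however, merely fluoresces, and you will recognise the glands by shape and position. Green cells elsewhere neither kill the larva nor enter the measurement. Order an ordinary gland driver such as AB1-Gal4, cross it to UAS-GFP, and trace the lobes as planned.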